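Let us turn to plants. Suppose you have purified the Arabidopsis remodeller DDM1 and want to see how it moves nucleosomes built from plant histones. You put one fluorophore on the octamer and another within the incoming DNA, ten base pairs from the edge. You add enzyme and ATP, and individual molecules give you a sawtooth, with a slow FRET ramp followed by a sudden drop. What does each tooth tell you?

You would like to say one trip in and one trip back. But think about that fluorophore being dragged against the histones. It may stall the DNA, which then slips, so each tooth could be a failure you built in. The evidence comes from one enzyme and one label position, and results elsewhere are mixed. You have to test your own system.

How? Make three matched nucleosomes, entry-labelled, exit-labelled and unlabelled, and remodel them side by side. Run a native gel, see where the products land, and divide product intensity by all the nucleosome intensity in the lane. If only the entry-labelled sample falls behind, the teeth cannot establish reversal or processivity. Follow an exit dye instead, leaving plenty of entry linker.

Now, would you see teeth without fuel? You might, about half as tall and dropping just as often, simply from binding. So record four conditions: no enzyme, enzyme alone, enzyme with non-hydrolysable analogue, and enzyme with ATP. Use one octamer labelling class and discard blinking and bleaching. Only what ATP adds belongs to hydrolysis.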